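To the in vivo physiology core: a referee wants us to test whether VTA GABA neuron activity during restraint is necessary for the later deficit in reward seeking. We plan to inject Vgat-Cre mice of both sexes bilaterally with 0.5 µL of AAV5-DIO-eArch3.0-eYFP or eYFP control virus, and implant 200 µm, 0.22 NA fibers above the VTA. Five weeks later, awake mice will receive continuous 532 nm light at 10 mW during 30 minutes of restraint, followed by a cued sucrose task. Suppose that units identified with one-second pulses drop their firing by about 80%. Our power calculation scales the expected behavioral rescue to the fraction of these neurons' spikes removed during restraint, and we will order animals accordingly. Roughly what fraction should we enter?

The tempting entry is 0.8, but that describes one second of light, and you need the average over 1,800 seconds. Five weeks should be ample for expression, and rebound at light offset falls after restraint, so neither changes the fraction much.

More light recruits more pumps and reaches deeper cells, but it also adds heat. Your 10 mW gives about 320 mW/mm² at the fiber tip, so nearby cells are probably near saturation while distant ones receive far less. Units identified by their clear response may therefore overstate suppression across the population. Continuous light at this power could also warm nearby tissue by a degree or two and alter firing. Your eYFP group controls for that behaviorally, but it cannot tell you how many spikes were removed.

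Duration matters more. A longer pulse covers more of the stress, but it also gives inhibition time to fade. Arch photocurrent declines under sustained light, prolonged proton pumping shifts pH, and cells and circuits can compensate for hyperpolarization. Those processes unfold over seconds to minutes, so your test pulse largely precedes them, while nearly all of the restraint comes after they begin. The improved membrane trafficking of eArch3.0 gives larger currents without removing these limits. A large reserve of current might keep cells quiet anyway, but yours still fire at 20% of baseline when the pump is at its best, and restraint may add excitatory drive.

I am therefore fairly confident that 0.8 is an optimistic ceiling, with a real risk of substantial escape, although these data cannot fix its size. The error would be expensive, because halving the expected effect roughly quadruples the animals needed.

Enter about 0.4 as a provisional budgeting figure, which is a low-confidence judgment. Before ordering, record identified units in a few mice through the full 30 minutes of restraint, with and without light, and replace it with the measured fraction.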